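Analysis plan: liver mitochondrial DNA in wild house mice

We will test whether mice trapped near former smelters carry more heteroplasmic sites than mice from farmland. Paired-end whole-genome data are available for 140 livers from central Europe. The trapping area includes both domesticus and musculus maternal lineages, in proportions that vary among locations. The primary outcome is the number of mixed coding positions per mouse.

The conventional first move would be to align all livers to the laboratory mouse mitogenome and rely on stringent filters. That sequence is of domesticus type, so musculus carriers may acquire spurious calls that survive filtering at high coverage. Lineage composition could then pass for a pollution effect.

That alignment will therefore serve only to assign lineages by coding-region phylogeny. The outcome will be measured after remapping each mouse to a complete, well-curated sequence near the root of its own lineage. Calls will require deduplicated primary alignments in proper pairs, mapping quality exceeding 30, base quality of 20 or more, five or more reads and a minor allele share of at least 15%.

Because the size of the bias is uncertain here, we will also run each mouse against the opposite reference and apply a paired rank test within lineages.

Outlier limits for mixed and missing sites will be Q3 + 1.5 × IQR, calculated from matched alignments and pooled only if lineage distributions agree. We will present the habitat comparison before and after exclusions. Residual calls may still include contamination or nuclear copies.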